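When screening human intronic variants for splicing defects, it is usual to rank them with SpliceAI or CADD and discard low scorers. Cutoffs of SpliceAI 0.5 or CADD 20 discard most known pathogenic branchpoint variants: expect to lose about nine in ten. Assuming that a lower cutoff will recover them all is unsafe, because a branchpoint variant can score zero in SpliceAI and still severely disrupt splicing.

Select these variants separately, by overlap with mapped branchpoints. This recovers over four in five pathogenic variants attributed to branchpoints, although its false-positive cost relative to SpliceAI is unknown. Run BPHunter on a quality-checked GRCh37 or GRCh38 VCF without SpliceAI prefiltering. Keep substitutions and deletions hitting positions −2 to 0 of branchpoints located 3–100 nucleotides upstream of acceptors.

For a workable ranking, keep BPHunter scores of at least 3 out of 10, and prioritize whole-motif deletions and changes at 0 or −2. Favor sole branchpoints, or the first or second of at most three, with a consensus match, multiple supporting sources and little population variation. Prefer conservation without requiring it. Many shortlisted candidates show no missplicing, judging from limited RNA-seq evidence. Assay exon skipping and intron retention against controls by exon trapping or in patient RNA, remembering that nonsense-mediated decay can hide aberrant transcripts.

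Branchpoints matter because U2 snRNA pairs with the surrounding sequence during splicing. Why SpliceAI scores their disruption low is unknown, but selection by position works whatever the reason.

The known variants that overlap misses spare the branchpoint and instead create an AG between it and the natural acceptor. Screening for these is untested, so count how many your data contain, then try flagging them as the first way to close that gap.

To see whether a lower cutoff suits your pipeline, count how many known pathogenic branchpoint variants pass SpliceAI 0.2, 0.1 and 0.05, and how many of your own variants each cutoff admits. If nearly all known variants pass and your list stays manageable, lower the cutoff and keep overlap as a backstop.

The low scores are established for human germline substitutions and small deletions at branchpoints within about 40 nucleotides of the acceptor. For insertions, distal or newly created branchpoints, other species and newer predictors, treat a low score as unresolved. None of this challenges using SpliceAI or CADD for other variant classes.

By default, keep a separate branchpoint shortlist regardless of SpliceAI score, rank it by branchpoint features, and test the best candidates in RNA.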